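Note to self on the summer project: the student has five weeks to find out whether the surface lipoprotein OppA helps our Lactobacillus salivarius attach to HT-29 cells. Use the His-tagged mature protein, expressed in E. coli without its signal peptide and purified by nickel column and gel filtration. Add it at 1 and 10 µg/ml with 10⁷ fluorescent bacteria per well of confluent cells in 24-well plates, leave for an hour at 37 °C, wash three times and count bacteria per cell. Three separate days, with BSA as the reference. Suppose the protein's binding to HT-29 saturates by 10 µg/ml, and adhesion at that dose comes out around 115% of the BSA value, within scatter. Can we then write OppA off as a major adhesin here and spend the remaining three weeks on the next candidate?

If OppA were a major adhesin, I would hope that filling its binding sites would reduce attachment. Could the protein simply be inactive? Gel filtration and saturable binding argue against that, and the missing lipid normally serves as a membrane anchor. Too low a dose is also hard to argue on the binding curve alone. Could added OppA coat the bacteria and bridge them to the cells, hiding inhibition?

I have no control that would tell me. BSA cannot mimic an interaction peculiar to OppA, and I have measured binding only to the host cells. The 115% is no evidence of enhancement, but I would not necessarily see enhancement if bridging were replacing the contacts that competition removed. To read this as a negative, I need a competitor that sticks to just one partner.

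I could not predict from the construct whether mine qualifies, and the missing lipid would have inclined me to think so. Experimental evidence from lactobacilli, though limited, shows otherwise for some OppA proteins. They reattach from solution and tether extra bacteria to cells, whereas the substrate-binding domain without the N-terminal region can lose that ability and inhibit adhesion.

So I will not drop OppA yet. The student will spend two days testing whether 10 µg/ml protein binds intact bacteria, using anti-His flow cytometry with an antibody-only control. If staining stays at background, the flat result carries more weight and we can move on. If it binds, the remaining weeks go to making that domain, verifying that it binds only HT-29, and comparing it with full-length protein and BSA at 1 and 10 µg/ml, or higher if saturation requires. A fall with the fragment would keep OppA as a likely adhesin.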